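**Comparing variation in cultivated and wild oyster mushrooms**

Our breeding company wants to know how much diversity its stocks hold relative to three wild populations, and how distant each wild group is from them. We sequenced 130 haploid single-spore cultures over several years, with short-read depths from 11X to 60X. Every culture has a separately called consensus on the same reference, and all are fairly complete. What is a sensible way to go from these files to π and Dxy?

Choose cultures by sequencing depth, and allow missing calls among those you keep. Shallow genomes tend to look too much like the reference and each other even when nearly complete, probably because divergent reads map poorly and callers favor reference alleles. Keeping only sites called in almost everyone can flatten that trend, but it does so by throwing out much of the real variation.

1. Clean each genome on its own. Start by excluding reads below mapping quality 20, calls below consensus quality about 30, heterozygous calls, bases within 5 bp of indels, and long tracts shared with relatives.
2. Define pairwise distance as differences divided by sites called in both cultures, including invariant sites.
3. Plot each culture's depth against its distance to the reference and its mean distance to a fixed panel. The panel should be about equally related to all four groups, so ancestry does not imitate depth.
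4. Set the minimum depth where the curves flatten. This is the decision that matters most. The supporting evidence comes from one animal species, so use your own plots and do not borrow a number.
5. With the cultures that pass, average distances within groups for π and between groups for Dxy, by chromosome or arm.
6. Where fewer than two pass, report relative diversity: that group's π divided by π for similar-depth cultures of one well-sampled group, over the same regions.
7. Plot again. If the remaining depth effect rivals your group differences, one correction is to multiply distances by f(standard depth)/f(observed depth), where f is your fitted curve.
8. Recalculate without admixed tracts or inverted chromosomes, if present, because either can raise diversity.

Should you still want a site filter, tighten it gradually while tracking polymorphic sites, π and reference distance. Declining per-site values mean it is selectively removing variation. Present the stocks-to-wild comparison as your main result, since absolute values may remain somewhat low.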